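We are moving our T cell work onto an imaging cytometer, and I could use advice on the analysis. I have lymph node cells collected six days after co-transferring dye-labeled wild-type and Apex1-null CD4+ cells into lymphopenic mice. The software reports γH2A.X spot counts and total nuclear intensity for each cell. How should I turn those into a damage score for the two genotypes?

Measure damage separately, using an aldehyde-reactive probe for abasic sites in cells sorted by genotype and division. Your images report replication and repair signaling, which is strong in healthy dividing T cells. Apex1-null cells leave abasic sites uncut and cycle poorly, so expect dimmer nuclei despite more lesions and apoptosis. A spot-based score would rank them as healthier.

Report null over wild-type intensity per mouse, expecting less than one, then compare matched divisions and add cleaved caspase-3. Experience across labs is mixed, so test the direction on your first samples.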